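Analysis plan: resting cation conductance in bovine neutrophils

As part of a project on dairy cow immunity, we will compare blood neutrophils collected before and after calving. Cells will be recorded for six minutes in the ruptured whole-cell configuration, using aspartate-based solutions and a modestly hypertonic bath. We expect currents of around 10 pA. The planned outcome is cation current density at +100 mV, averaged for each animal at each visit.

We will first establish whether anions contribute to this outcome. In mouse and human neutrophils, pipette dialysis elicits LRRC8A-dependent current with no swelling required, and even gluconate conducts through it. Aspartate and extra osmolarity therefore cannot be trusted to exclude it. Bovine cells may differ, so we will check them directly.

Pilot cells will be followed for six minutes with or without 100 µM NPPB, then exposed to chloride bath with equal free divalents and corrected junction potentials. Extra outward current in chloride will indicate unblocked anion channels. Amphotericin perforated recordings, which should keep those channels quiet but may trigger the NADPH oxidase, will test whether NPPB affects the cation current. If it does, we will use perforated patch for the study.

Otherwise, unless contamination proves negligible, NPPB will be present throughout every recording. Both solutions will be gluconate-based, with pipette ionic strength (½Σcz², from ionic concentrations and charges) about 150 mM. The bath will provide 100 µM free Zn²⁺ to inhibit proton channels, with zinc and calcium supplemented for binding. Only then will we compare densities within animals.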